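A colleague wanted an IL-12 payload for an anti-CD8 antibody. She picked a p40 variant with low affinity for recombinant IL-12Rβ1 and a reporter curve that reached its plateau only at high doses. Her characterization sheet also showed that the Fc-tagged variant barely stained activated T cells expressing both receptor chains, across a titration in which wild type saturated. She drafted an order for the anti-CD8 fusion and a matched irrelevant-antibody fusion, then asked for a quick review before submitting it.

The faint staining of activated T cells is the line that settles this review. Picking a payload for low potency and weak affinity to one chain goes wrong when the other chain still holds it on the cell. Such a payload is already anchored, and an antibody has little to contribute. Her variant fails to attach even with the whole receptor available, and it was tested without a targeting antibody that could dominate the signal. Its high-dose activity shows that it can still trigger the receptor. Attachment is therefore a defect that anti-CD8 can reasonably be expected to repair.

She should submit the order as written. When the proteins arrive, she can run the usual titrations on reporters with and without CD8, covering the active ranges of both wild type and the untargeted variant. The targeting gain is the control fusion's EC50 divided by the anti-CD8 fusion's EC50. It should be near one without CD8 and shrink when free anti-CD8 is added. Those curves will supply the size of the benefit.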